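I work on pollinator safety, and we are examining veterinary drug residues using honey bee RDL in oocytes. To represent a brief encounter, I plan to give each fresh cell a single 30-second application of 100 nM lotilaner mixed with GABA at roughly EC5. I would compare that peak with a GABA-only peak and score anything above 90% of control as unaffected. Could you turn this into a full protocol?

What stands out is that your only reading comes from the receptor's first contact with lotilaner, at low GABA. That is when this antagonist can increase current. On Drosophila RDL, 100 nM lotilaner with 1 μM GABA lifts the first peak to about 130% of control, and inhibition to about 70% appears only in later pulses. Your rule would score that sensitive receptor as unaffected. The evidence covers only that drug, receptor and concentration pair, so the bee receptor needs its own test.

First, confirm from a full GABA curve that your concentration is at or below about EC10. This keeps desensitization small and lets potentiation show.

Second, give a never-exposed oocyte five 30-second GABA pulses, one each minute, and check that they are stable.

Third, switch to the mixture without any pretreatment and continue for two to five pulses, preferably five. These extra pulses are the most important change to your design.

Fourth, measure the peak and the current at 30 seconds. Calculate each as 100 × test current / matching current in the last control pulse. Report them pulse by pulse and count increases as effects. An average could hide both a rise and a subsequent fall.

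Fifth, run the same sequence on new cells with a known open-channel blocker, such as fipronil, and with lotilaner's inactive enantiomer. The blocker should reduce current during the first application, and the enantiomer should stay within about 10% of baseline. Verify its chiral purity, especially if you use high doses.

Finally, obtain potency from separate cells, with about 75 seconds of preincubation per concentration and GABA near EC50. Do not expect an overshoot there, or use that curve to predict early block.

Even if you find potentiation in oocytes, it will not show that the same happens in exposed bees.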